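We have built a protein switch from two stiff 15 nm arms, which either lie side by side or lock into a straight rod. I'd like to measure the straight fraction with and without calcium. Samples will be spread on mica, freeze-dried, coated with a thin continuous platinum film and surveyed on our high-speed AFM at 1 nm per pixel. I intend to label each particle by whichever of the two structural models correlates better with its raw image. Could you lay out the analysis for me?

An AFM image is assembled one line after another, so it shows a single pose only when the particle holds still throughout the scan. A protein that slides or rocks in buffer contributes several poses to one frame. In simulated images of a membrane protein complex, that mixing lowers the exact-state accuracy of static fitting by more than half, which is why mobile molecules call for a classifier and denoiser trained on line-jittered images.

Your particles are dried and sealed under platinum. Every line crosses the same stationary object, whatever the scan rate. The two shapes also differ about twofold in length, a difference far larger than your pixels. Your correlation fit is the right tool, and I would run it this way.

1. Level each field using the flat background, and set that background to zero height.
2. Pick isolated, complete particles by the same rule in both samples. Center each in a box about 50 nm wide, so that the straight form fits comfortably.
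3. Convert the folded and straight models into height maps, lying flat on the support, with the usual allowance for tip shape and coating thickness.
4. Rotate each map through a full circle in 5° steps and slide it a few pixels in both directions. At every placement, calculate the normalized correlation, Σab/√(Σa² × Σb²), where a and b are the measured and modeled heights with their means subtracted.
5. Give the particle the label of the model with the highest score. The winning placement also supplies its orientation.
6. For each independent preparation, divide the number of straight particles by the total number classified.

Apply this directly to the leveled images, and report the difference in straight fraction between the calcium and calcium-free samples, with a confidence interval across preparations.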